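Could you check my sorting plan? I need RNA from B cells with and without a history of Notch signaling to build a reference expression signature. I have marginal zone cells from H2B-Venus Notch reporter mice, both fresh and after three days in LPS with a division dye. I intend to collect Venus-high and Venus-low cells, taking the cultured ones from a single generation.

Your signature could end up describing plasma cell differentiation. Even within one generation, more differentiated cells are more often Venus-low, so matching dilution is insufficient. Among fresh marginal zone cells, roughly half are dim despite high Hes1, and these seem readier to differentiate.

Add CD138, and collect both Venus fractions from the same generation and CD138 bin. Before sequencing, measure Hes1, Dtx1, Irf4 and Blimp1 in every fraction, including fresh ones. Do not label dim cells unsignaled on fluorescence alone. The evidence is correlative and from one line, so check it in this pilot.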